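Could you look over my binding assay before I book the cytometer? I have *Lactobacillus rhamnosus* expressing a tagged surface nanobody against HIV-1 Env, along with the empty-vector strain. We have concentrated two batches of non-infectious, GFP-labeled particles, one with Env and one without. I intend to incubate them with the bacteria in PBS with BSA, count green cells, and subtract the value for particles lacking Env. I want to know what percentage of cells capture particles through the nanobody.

That subtraction would probably understate capture. Env-deleted particles can stick to lactobacilli more than Env-bearing particles do when no binder is present, so you would subtract too much. Glycoproteins from the producer cells probably attach to bacterial lectins, and BSA does not compete for those sugar-binding sites.

The main fix is to include a competing sugar during binding.

1. Make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) for both samples and controls.
2. Match your two stocks by p24 content.
3. Pair each particle type with each strain, at 3 × 10⁷ washed cells per tube. The first time, run all four pairings with and without sugar.
4. Try 2.5–20 µL of concentrated stock at a fixed final volume. Keep the dose that best separates capture from both the Env-deleted and empty-vector backgrounds.
5. Incubate for 4–5 hours at 4°C, which is workable but not optimized.
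6. Wash the cells. Two 1 mL washes in cold binding buffer are a sensible, untested choice.
7. Fix in 4% formaldehyde and record the percentage of green bacteria.

Expect the sugar to cut Env-deleted binding roughly fivefold, leaving it similar on both strains, while capture by the display strain barely moves. Titrate the sugar if background remains.

Report all four percentages. Your answer is the display value minus the empty-vector value, both with Env-bearing particles. Always keep that empty-vector tube, because its signal can rise with sugar. Stain the tag separately too, since only about a third of cells may display the nanobody.

Support for this approach is limited to one strain and particle system, and the lectin explanation is inferred, so let your paired tubes confirm it. Leave the sugar out if your nanobody recognizes mannose or you later want total capture, including natural adhesion.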